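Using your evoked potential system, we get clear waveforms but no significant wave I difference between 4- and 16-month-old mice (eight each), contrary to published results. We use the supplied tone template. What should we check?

My best bet is that a modest age difference is lost in scatter, or that the template misses the levels and frequencies where it shows best. I can't see your settings, so compare them with the published protocol, then work through these checks.

1. Check the stimulus. Try 5 ms pips with 0.5 ms ramps at 11.3, 16 and 32 kHz, from below threshold to 80 or 90 dB SPL. Use alternating polarity, about 21 per second, 512 to 1,024 sweeps and a 300 to 3,000 Hz filter. Calibrate at the ear position, since small speaker movements matter at high frequencies.

2. Check the scoring. Measure wave I from its peak to the following trough, blind to age, and make sure automatic picking hasn't chosen the summating potential or wave II. Compare amplitudes at 60, 70 and 80 dB separately at each frequency, because pooling all levels dilutes the effect. In aging mice, 60 dB can track synapse loss better than 80 dB or growth slope, possibly because fiber loss degrades responses to weaker sounds more. The best level may vary with strain, so check that wave I is measurable at 60 in your worst ears, adding sweeps before raising the level.

3. Look at the scatter. Eight per group reliably detects only about 1.5 standard deviations, or a 30% loss if amplitudes vary by 20%. If your confidence interval includes the published difference, your result is inconclusive. Detecting a 20% loss would take about 17 per group.

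4. Standardize the preparation. Hold rectal temperature near 37 °C, use fixed vertex and mastoid electrode positions with impedances below 3 kΩ, balance the sexes and interleave the ages.

5. Confirm that your strain matches the papers. CBA/CaJ mice have only modest synapse loss at 16 months, so you may need a group nearer 24 months. C57BL/6J mice should have obvious high frequency threshold loss by then, and its absence would suggest an artifact or a problem with the animal records.

Start by plotting each mouse's existing amplitudes against level. Curves that separate over only part of the range point to the choice of level, while wide scatter points to technique or sample size. If the groups still overlap tightly after retesting, count synapses in four to six cochleae per age to see whether there is a loss to detect.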